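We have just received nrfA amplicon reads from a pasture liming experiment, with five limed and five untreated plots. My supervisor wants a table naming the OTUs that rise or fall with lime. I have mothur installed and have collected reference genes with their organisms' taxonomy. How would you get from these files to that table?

Start by building gene clades into your references. Because nrfA relatives are scattered across phyla, host names alone split the classifier's votes, and your table could mostly read "unclassified Bacteria."

Find each reference copy's published clade on a protein tree. Add it to every level of the lineage, giving `CladeX_Bacteria;CladeX_Phylum;` and so on through genus. Next, make 97% OTUs with OptiClust, since greedy methods can sacrifice naming detail and conceal liming responses. Classify their representatives against the relabeled file, and list each responding OTU by clade and lowest supported taxon.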